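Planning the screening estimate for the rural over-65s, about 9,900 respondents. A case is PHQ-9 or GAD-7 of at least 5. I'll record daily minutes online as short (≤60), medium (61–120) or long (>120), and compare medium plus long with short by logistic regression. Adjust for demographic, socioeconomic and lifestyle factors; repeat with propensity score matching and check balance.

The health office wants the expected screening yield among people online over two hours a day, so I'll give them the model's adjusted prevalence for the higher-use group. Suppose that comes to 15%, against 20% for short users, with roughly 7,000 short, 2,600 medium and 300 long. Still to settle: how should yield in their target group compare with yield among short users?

Let's picture the people behind these numbers. Someone online for seventy minutes may be calling family and reading the news before going out. Someone online for five hours may be housebound, sleeping badly or filling lonely evenings. Moderate use could accompany better mental health while heavy use accompanies worse, yet our model gives both people the same exposure.

Could that reverse the answer? We have 2,900 higher users, and only 300, about a tenth, belong to the office's target group. Treating 15% as a simple weighted average gives roughly 435 cases. If long users have a prevalence of 15%, so do medium users. If long users are at 30%, medium users need only be at about 13.3% to give the same total. Both are believable, so the pooled figure can't tell us whether long users fall above or below 20%. Matching and good balance won't help, because they retain the merged exposure.

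We should also ask who will actually turn up for screening. They bring their own ages, incomes and illnesses, whereas adjusted prevalence describes a group with a standardised mix of those characteristics. Long users may well be younger and better off than other rural over-65s, so adjustment could shift the figure by several points, comparable to the gap we are discussing. For yield, we want their actual prevalence.

We therefore can't yet say how the target group compares with short users, and we shouldn't give the office 15% as its expected yield. The data already collected can answer this. We should report the observed proportion screening positive in each of the three groups, using survey weights if applicable. With 300 long users, the 95% margin will be roughly four to five percentage points, so a small difference may remain unresolved. A three-category model or a spline on minutes can separately describe the adjusted association.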